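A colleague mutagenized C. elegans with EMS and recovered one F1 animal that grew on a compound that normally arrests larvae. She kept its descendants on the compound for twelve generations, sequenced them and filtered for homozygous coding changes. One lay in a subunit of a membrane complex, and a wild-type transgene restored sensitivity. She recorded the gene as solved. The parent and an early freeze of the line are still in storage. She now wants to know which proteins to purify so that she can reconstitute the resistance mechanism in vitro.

A sequence from a long-selfed line shows what survived propagation, which can be less than what its founder carried. An F1 can pass selection because it is heterozygous for two recessive loss-of-function mutations in one complex or pathway, an interaction called nonallelic noncomplementation. If one suffices when homozygous, selection fixes it, while a partner in an essential gene is purged. Her rescue would work just as well after such a loss, so her protein list could be missing a component.

Before purifying anything, she should do the following.

1. Thaw the earliest unbackcrossed stock, save DNA promptly and sequence it alongside the parent. This matters most, because no filter can recover an allele that has left the sample.

2. Retain heterozygous as well as homozygous missense, nonsense, splice and frameshift calls, including those in essential genes. A declining partner may fall well below half of the reads and be absent at generation twelve.

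3. Narrow the candidates by mapping, then knock down each by RNAi in wild type on the compound, continuing after her subunit scores. Partial knockdown can expose essential genes, but a negative result excludes nothing.

4. Recreate her allele in a clean background and test one copy and two. If heterozygotes match the founder, the allele is dominant and no partner is needed. Rescue together with mimicry by RNAi predicts instead that heterozygotes will arrest, leaving the founder unexplained.

5. In that case, compare double heterozygotes with both single heterozygotes at the screening dose. Growth of only the double supports an interaction. She should score many animals, since survivors may be scarce and sickly.

6. Keep lethal or sterile alleles over a balancer and genotype them after thawing.

Evidence for this kind of loss is thin and its frequency is unknown, so these crosses should decide whether a second protein joins the preparation.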